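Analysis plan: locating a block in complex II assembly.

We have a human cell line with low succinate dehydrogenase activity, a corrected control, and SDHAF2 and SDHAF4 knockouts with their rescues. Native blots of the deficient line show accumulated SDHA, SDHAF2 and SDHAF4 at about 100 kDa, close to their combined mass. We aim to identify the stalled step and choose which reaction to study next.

The stalled step will be named only after the band is identified against purified standards. Summed mass is unreliable because small, disordered SDHAF4 can both slow its complexes and form its own oligomers.

We will run reconstituted SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex beside the extracts, confirming composition and holding them at 4 °C to limit SDHAF2 loss. Each protein will also be diluted serially on native and SDS gels. A native ladder that becomes one SDS band will suggest self-association. Full lanes will be probed for all three.

If SDHAF4-containing complexes run near 150 kDa and SDHA–SDHAF2 near 100 kDa, we will assign our band as probable SDHA–SDHAF2, possibly with free SDHA. SDHAF4 matching a ladder rung will be labelled as inferred oligomers. Follow-up would then address SDHAF4 recruitment, whereas the ternary reading would have pointed to SDHAF2 release.

Co-immunoprecipitation across the lines, with expression measured, must support the assignment. Reported positions conflict, and some put all three complexes below 100 kDa, so the analyst must establish them locally before applying this rule.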